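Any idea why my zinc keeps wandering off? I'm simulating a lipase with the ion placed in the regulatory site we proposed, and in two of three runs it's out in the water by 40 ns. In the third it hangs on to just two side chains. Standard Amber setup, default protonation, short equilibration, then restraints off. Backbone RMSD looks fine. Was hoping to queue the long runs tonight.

My best bet is the zinc model, with protonation a close second, so hold the long runs. Amber's simple nonbonded zinc lacks polarisation and charge transfer, and often trades protein ligands for water. Backbone RMSD won't reveal that.

Check protonation first because it takes minutes. By default, tleap treats HIS as HIE, which blocks coordination through NE2. Use HID for NE2 binding, HIE for ND1 binding and CYM for coordinating cysteines. Then switch to the Li/Merz 12-6-4 parameters matched to your water model, remembering to add the C4 terms with ParmEd.

Your short equilibration may also have released the site before it settled. Restrain zinc to its donors at about 2.1 Å for N or O and 2.3 Å for S, tapering from roughly 20 kcal/mol/Å² to zero over 5 to 10 ns. Tonight, queue that followed by three to five unrestrained 100 ns replicates, and track each donor distance and the coordinating waters.

If zinc still leaves or keeps only two ligands, the proposed site may be incomplete, so look for another donor or rotamer and run a known zinc site as a control. If you only need to know how bound zinc affects the lipase, use a bonded model from MCPB.py, though that cannot count as evidence that the site is real.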